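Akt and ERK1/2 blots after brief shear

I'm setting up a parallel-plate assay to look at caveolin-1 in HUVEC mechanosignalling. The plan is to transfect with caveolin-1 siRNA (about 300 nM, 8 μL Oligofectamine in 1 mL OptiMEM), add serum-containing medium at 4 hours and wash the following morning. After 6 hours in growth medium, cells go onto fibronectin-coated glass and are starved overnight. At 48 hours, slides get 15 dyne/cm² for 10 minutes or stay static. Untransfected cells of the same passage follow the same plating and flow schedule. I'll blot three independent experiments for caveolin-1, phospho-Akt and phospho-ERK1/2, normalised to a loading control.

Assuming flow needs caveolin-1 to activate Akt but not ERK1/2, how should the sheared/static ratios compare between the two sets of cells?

A misleading result with good knockdown, even loading and responsive control cells would most plausibly trace back to the transfection. Untransfected cells encounter neither lipid nor RNA, so any effect of those would be attributed to caveolin-1. At 300 nM, the siRNA dose is high enough to make some off-target silencing or innate immune signalling possible.

To change the predicted pattern, however, these effects would have to block a strong, acute shear response or raise basal phosphorylation enough to hide it. The complexes are washed off the next morning, and the cells recover, reattach and reach the assay two days after transfection. Oligofectamine is relatively mild, and HUVECs that form a healthy monolayer after such treatment generally retain their kinase responses. Each set also has its own static baseline. A modest change in amplitude is therefore plausible, but loss of ERK1/2 activation is unlikely. A dose-matched non-targeting siRNA would strengthen the attribution to caveolin-1, although it would probably behave much like the untransfected cells.

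Incomplete depletion is the other consideration, because caveolin-1 is fairly stable and some cells will escape transfection. Forty-eight hours is usually enough for substantial knockdown, which the planned blot will show. Residual protein would leave some Akt response without reversing the comparison.

Under the stated assumption, untransfected cells should give sheared/static ratios clearly above one for both phospho-Akt and phospho-ERK1/2. In the knockdown cells, the Akt ratio should fall towards one, according to the depth of depletion, while the ERK1/2 ratio should remain elevated and similar to that of untransfected cells.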